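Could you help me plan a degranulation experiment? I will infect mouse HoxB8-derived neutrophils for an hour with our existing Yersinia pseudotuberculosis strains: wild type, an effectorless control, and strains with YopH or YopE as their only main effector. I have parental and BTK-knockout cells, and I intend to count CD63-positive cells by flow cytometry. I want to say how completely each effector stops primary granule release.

Save the supernatant from every well you stain and assay it for myeloperoxidase (MPO). With YopH alone, MPO release is blocked while CD63-positive cells stay at roughly half the uninhibited level. That contrast comes from separate assays at unequal bacterial doses, so sharing wells matters. MPO also rises only about twofold and could miss residual release, which makes it a cross-check.

Give each line its own uninfected wells. Losing BTK lowers resting surface CD63, so a parental baseline would understate the knockout's response. Report both the fold rise and the absolute increase.

Run three independent experiments. For each line and readout, subtract the uninfected value and calculate:

Percent inhibition = 100 × (1 − increase with test strain / increase with effectorless strain).

Expect wild-type bacteria to hold parental cells at rest, and YopE to lower both readouts partly. Use CD63 wherever the two inhibition values agree. Where they differ beyond noise, confirm with released elastase and base your claim on the cargo.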